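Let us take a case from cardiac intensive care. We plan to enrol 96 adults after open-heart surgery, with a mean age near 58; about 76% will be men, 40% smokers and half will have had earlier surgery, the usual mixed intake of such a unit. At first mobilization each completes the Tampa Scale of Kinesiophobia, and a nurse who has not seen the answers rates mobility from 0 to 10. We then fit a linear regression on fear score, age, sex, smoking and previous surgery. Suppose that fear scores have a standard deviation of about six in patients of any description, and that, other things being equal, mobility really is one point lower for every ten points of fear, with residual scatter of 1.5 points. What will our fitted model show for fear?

Multiple regression estimates the effect of fear from the variation in fear that remains once the other predictors are accounted for. We would lose precision if age, sex, smoking and previous surgery together predicted fear closely. Here, however, fear has a standard deviation of about six within any kind of patient, so we retain that whole spread after adjustment. Correlations among the other predictors, such as between sex and smoking, may blur their own coefficients but will not blur the coefficient for fear.

We can estimate its standard error as the residual scatter divided by the product of the fear spread and the square root of the sample size. This gives 1.5/(6 × √96), or roughly 0.026. The true slope of −0.10 lies nearly four standard errors from zero, giving us roughly 96% power at the two-sided 5% level.

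We should therefore find a clear negative association, close to one mobility point lost per ten points of fear, with a typical 95% confidence interval of about 0.5 to 1.5 points lost.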